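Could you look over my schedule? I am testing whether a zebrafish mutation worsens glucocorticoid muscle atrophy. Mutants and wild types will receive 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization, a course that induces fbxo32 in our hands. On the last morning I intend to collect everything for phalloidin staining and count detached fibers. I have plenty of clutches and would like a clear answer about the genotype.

That schedule could lead you to call the mutation harmless when it actually weakens muscle. Both genotypes may score near zero, probably because larvae move too little to pull fragile fibers loose. Make them swim before you collect them.

1. Split every genotype and treatment into heated and unheated groups, with at least 20 larvae per group across three independent experiments.
2. When dosing ends, give the heated groups 1 hour in medium measured at 39 °C, without anesthetic. Leave the others at 28.5 °C. Check that the genotypes are similarly active.
3. Note deaths, add 0.2 mg/mL tricaine, and fix promptly in 4% paraformaldehyde at 4 °C for at least 18 hours.
4. Stain, count blind, and compare classes of 0, 1–6, and 7 or more detached fibers by chi-square or exact test.

These settings have limited support, so pilot them, aiming for mild damage in treated wild types and almost none with vehicle. Shorten the heating if larvae die. Describe any difference as susceptibility under heat challenge.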